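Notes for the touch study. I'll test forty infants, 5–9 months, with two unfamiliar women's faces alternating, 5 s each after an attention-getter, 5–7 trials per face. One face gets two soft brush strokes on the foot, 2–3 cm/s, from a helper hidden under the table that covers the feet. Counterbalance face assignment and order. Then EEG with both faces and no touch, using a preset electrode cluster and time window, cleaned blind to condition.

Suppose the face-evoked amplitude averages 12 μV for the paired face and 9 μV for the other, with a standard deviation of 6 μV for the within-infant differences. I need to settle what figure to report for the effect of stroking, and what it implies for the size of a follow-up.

The obvious reading is that pairing with stroking raises the response by 3 μV, giving dz = 3/6 = 0.5. A more striking face or an order effect could mimic this, but both are counterbalanced. Touch itself cannot contribute directly, since none occurs during EEG, and preset, blind analysis limits selection bias.

With forty usable infants, the standard error is 0.95 μV, giving t(39) = 3.16 and p ≈ 0.003. A follow-up needs about 34 usable infants for 80% power at two-sided α = 0.05, or about 52 if the true effect is 0.4, plus allowance for attrition.

The reading holds: report 3 μV (95% CI 1.1–4.9), dz = 0.5, for stroking versus no touch.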